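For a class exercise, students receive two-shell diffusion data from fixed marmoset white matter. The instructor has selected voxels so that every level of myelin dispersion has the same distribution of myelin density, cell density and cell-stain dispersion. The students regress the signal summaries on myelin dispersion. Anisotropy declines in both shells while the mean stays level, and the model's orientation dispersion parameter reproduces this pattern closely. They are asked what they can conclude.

**1. Under what conditions would a one-predictor analysis give the wrong parameter?**

It can fail when the more dispersed voxels also have lower myelin density. The fitted slope then blends two effects, and the density part slightly alters the spherical mean. That may be enough to favour an exchange of intra-axonal for extra-axonal fraction. Such data call for regressing on the stain metrics jointly.

**2. Do those conditions hold in this exercise?**

They do not. The voxels were chosen so that density and the cell measures are distributed identically at every dispersion level. None of them covaries with the predictor, so including them would leave its slope essentially as it is. The students' regression already answers the question.

**3. What should the students report?**

They should report that myelin dispersion tracks the model's orientation dispersion in these voxels. Spreading fibres redistributes signal among directions without altering its average, which is just what falling anisotropy and a level mean indicate. They can present their existing slopes beside the predicted pattern as support.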